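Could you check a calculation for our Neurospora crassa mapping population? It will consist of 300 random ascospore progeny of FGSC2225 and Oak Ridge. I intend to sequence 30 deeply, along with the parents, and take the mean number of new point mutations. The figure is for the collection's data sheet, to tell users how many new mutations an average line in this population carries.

Each ascospore receives a mixture of its parents' chromosomes, with whatever mutations those segments gained during the cross. FGSC2225 segments undergo very little repeat-induced point mutation, which makes a pooled mean misleading if it is presented as the typical rate of a proficient genome. Your data sheet describes the average spore from this particular cross, however, and those lightly mutated segments are part of its inheritance.

Count well-supported variants absent from both parents in each line, sum them and divide by 30. Put that mean and its confidence interval on the sheet.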